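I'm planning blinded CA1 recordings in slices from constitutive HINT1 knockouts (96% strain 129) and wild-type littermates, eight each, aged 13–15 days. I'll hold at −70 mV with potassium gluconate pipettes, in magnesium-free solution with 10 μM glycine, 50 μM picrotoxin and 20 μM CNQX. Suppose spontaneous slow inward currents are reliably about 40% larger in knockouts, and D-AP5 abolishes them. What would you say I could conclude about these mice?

Your solutions are well suited to isolating NMDA receptor currents. Removing magnesium relieves the block at −70 mV, and picrotoxin removes GABA-A currents. CNQX blocks AMPA and kainate receptors but also competes at the NMDA receptor's glycine site. Your 10 μM glycine offsets that, while being too low to activate glycine receptors much. Potassium gluconate gives imperfect dendritic clamp, but this would need to differ substantially between genotypes to create a 40% gap, which is unlikely if input resistance, capacitance and series resistance are comparable.

Magnesium-free solution with picrotoxin also makes the slice more excitable, and you have no tetrodotoxin. CNQX greatly limits recurrent excitation, but some events could still be driven by neuronal firing, and D-AP5 would abolish those as well as events driven by astrocytic glutamate. This leaves their identity as NMDA receptor-dependent currents intact, but leaves the glutamate source open. Persistence in tetrodotoxin would be needed before calling them independent of firing.

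The knockout is also lifelong and body-wide, so I would consider background and development. Littermates on a 96% strain 129 background make it unlikely that unrelated variants explain an effect this large, although closely linked ones are not strictly excluded. Developmental adaptation is possible, but it would still be a consequence of losing HINT1. It would matter only if you claimed that the protein acts acutely within the recorded neuron.

You could conclude that juvenile mice lacking HINT1 have spontaneous NMDA receptor-mediated slow currents in CA1 that are about 40% larger under these conditions, consistent with HINT1 normally restraining this signalling. That is a sound phenotype of the mice. Whether it reflects more receptors, more responsive receptors or greater glutamate exposure is a separate question, for which responses to applied NMDA in tetrodotoxin would be the natural next step.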